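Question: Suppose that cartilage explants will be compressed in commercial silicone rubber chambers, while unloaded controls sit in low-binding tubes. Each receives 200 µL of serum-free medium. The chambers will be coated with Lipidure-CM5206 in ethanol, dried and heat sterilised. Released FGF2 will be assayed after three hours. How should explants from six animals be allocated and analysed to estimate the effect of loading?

Model answer: The groups meet different surfaces, whose equivalence rests on a dried-on barrier. If the solvent carrying a barrier polymer scarcely swells its substrate, attachment is probably weak, and the original surface may still govern what sticks.

Here any FGF2 captured by the rubber is lost only from the loaded group. An increase in release could be understated or missed, and pairing by animal would not correct this.

For commercial silicone this is a suspicion, drawn from the closely related PDMS of microchannels. There, ethanol-applied Lipidure can leave albumin binding near untreated levels. Applying 0.5 wt% in 1:9 (v/v) ethanol/chloroform gives protection that persists through ethanol washes and heat sterilisation, probably because swelling embeds the polymer.

That recipe should be tried briefly on a spare chamber in a fume hood, followed by drying to its original dimensions and a steady mass. After sterilisation, three-hour recovery of an FGF2 standard should be compared with that from ethanol-coated and bare chambers. Each animal's explants should then be randomised between loaded and unloaded chambers bearing the same verified coating, and the six paired differences analysed.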